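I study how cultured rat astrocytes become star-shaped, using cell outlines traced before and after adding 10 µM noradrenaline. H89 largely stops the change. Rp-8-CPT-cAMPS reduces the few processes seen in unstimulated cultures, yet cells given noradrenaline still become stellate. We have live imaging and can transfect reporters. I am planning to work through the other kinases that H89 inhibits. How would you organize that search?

I would first give the Rp compound an easier contest. It occupies PKA's cAMP sites, and strong adrenergic stimulation may generate enough cAMP to displace it. Its effect on your unstimulated cultures is the clue.

Leave its concentration alone and compare 10, 3 and 1 µM noradrenaline. A three- to fourfold drop can be enough, but go lower if the response remains saturated, stopping while vehicle cultures still change clearly. Calculate the shape change from a separate unstimulated baseline for every treatment.

Next, image cAMP and PKA reporters every ten seconds after addition. Noradrenaline engages several receptor classes, and coupling is an unreliable guide anyway. Even CXCL12, acting through a Gi-coupled receptor, causes a fast, partly calcium-dependent cAMP increase in CEM T cells.

Finally, compare cell-permeant Ht31 with its inactive control. It dislodges anchored type II PKA without competing with cAMP.

Early PKA activation, antagonism at reduced noradrenaline and agreement from Ht31 would together implicate PKA. The support for this approach comes largely from one T cell line, so verify that PKA breaks through the antagonist at 10 µM. Begin your wider search if stellation continues with PKA demonstrably suppressed.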